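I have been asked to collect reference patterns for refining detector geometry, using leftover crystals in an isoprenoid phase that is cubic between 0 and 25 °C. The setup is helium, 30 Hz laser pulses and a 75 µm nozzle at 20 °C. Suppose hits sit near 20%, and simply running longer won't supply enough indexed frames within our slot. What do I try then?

I am counting particles in a thread that has no container. Its thickness depends on how the material deforms and detaches, so even with the same hardware, temperature can alter the volume probed. My warm thread will keep breaking under the X-rays and stay slim. Blaming only the sparse leftovers would make me overlook an easy adjustment.

Cooling this kind of lipid can broaden the stream and let lumps collect, probably because it becomes stiffer. On limited evidence, the extra depth could about double my hits. Perhaps only seven in ten would index, presumably owing to overlaps, but that still beats nine in ten of half as many. I'll try a few minutes at 4 °C, watch the width during exposure, and continue if indexed frames arrive faster. Any overlapping patterns will go through multi-lattice indexing before I consider diluting.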